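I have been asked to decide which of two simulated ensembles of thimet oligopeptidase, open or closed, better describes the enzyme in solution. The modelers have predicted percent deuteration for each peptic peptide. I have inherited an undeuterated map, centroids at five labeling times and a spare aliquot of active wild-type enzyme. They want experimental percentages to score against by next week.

The scoring uses absolute uptake, so I need a fully deuterated mass for each peptide to correct back-exchange. Ordinarily I would just leave the protein in deuterated guanidine. But this is a working protease, and molecules that unfold early could be cut by those still active. Neither 6 M denaturant nor its taste for short substrates guarantees safety. I could lose the very peptides that distinguish the ensembles, and no change to the quench would bring them back.

1. I will saturate half the folded enzyme with a tight-binding active-site inhibitor before it sees denaturant. I'll start at a 13-fold molar excess for 30 minutes at 25 °C. That dose is borrowed from another enzyme, so an activity assay must confirm inhibition.
2. The other half gets solvent alone. This shows whether protection matters. If my inhibitor is covalent, it also supplies the unmodified catalytic peptide, provided that survives.
3. Both go into 6 M deuterated guanidine with reductant for about three hours at 25 °C, at the deuterium fraction used for labeling.
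4. I'll quench at pH 2.5 and digest exactly as for the time course.
5. From the labeled, undeuterated and fully deuterated centroids, I'll calculate 100 × (m − m0)/(mFD − m0), taking mFD from the inhibited half for vulnerable peptides.

Next I'll compare intensities with the undeuterated map. Losses that fit the enzyme's cleavage preferences, including secondary ones, and are rescued by inhibitor indicate self-cleavage. Losses from both halves suggest incomplete inhibition, aggregation or altered pepsin digestion. An undeuterated mock, searched without cleavage restrictions, could reveal new termini. Shared peptides should have matching centroids.

The evidence for this risk is qualitative and concerns one other enzyme, so mine may be unaffected. Any peptide without a usable control gets reported as uncorrected and stays out of the scoring.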